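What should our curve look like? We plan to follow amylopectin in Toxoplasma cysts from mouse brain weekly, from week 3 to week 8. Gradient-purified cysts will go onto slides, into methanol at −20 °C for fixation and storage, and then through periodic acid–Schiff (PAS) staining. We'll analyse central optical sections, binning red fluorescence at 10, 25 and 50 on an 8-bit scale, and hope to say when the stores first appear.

You are asking for both a shape and a threshold crossing, from specimens preserved before measurement. These respond differently to handling. A treatment that subdues staining throughout a series can leave its rises and falls recognisable, while changing the date at which it passes any particular value.

For the shape, one mouse model gives low amylopectin at weeks 3–4, a peak at weeks 6–7 and a fall by week 8, although yours may differ. For the height, expect your methanol step to pull it down. You might reasonably predict the opposite, since alcohol keeps glycogen from dissolving, but amylopectin granules are water-insoluble to begin with. The dimming is simply an observed property of these cysts, unexplained and not quantified. The trend should come through, with more pixels in the bottom bins. Early cysts could read as background, making accumulation seem to start later than it does.

Since onset matters to you, prepare the slides for stronger fluorescence. Fix each week's cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and hold them in PBS at 4 °C until staining. Begin this at week 3, because intensities from different fixation methods can't be joined into one curve. No maximum storage time is established, so use a split preparation to check that five weeks in cold PBS reads the same as a few days.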